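A number pooled from parts that behave differently can make a large change look slight.

A crawling nematode bends both to undulate and to turn. Because one motion tends to strengthen as the other weakens, total bending can hold nearly steady while the animal changes its gait.

Likewise, people timing a keypress and a later tone may occasionally report the wrong event. Averaged with many ordinary trials, those few large errors resemble a small, general shift in perception. In both cases, pooling disguises what a part is doing.

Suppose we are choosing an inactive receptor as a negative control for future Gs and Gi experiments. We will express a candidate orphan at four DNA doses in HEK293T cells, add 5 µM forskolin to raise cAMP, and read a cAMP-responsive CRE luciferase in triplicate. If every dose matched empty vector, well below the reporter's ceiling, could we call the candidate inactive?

Here too, one number merges separate contributions, and opposing ones subtract. Gs raises cAMP and Gi lowers it, so the danger goes beyond the dilution of the timing errors to cancellation, as in the worm. Extra receptor would drive both pathways, and we might adopt a doubly active protein as our blank.

A flat result would therefore mean only no net change under that condition. It would exclude neither pathway, however much room the reporter had to rise. Repeat the titration at 0, 5 and 50 µM forskolin, since low background favors seeing Gs and high background favors Gi. Then disable each in turn. A rise after blocking Gi with pertussis toxin at submaximal forskolin, or suppression emerging in Gαs/olf knockout cells, each against matched vector, would disqualify the candidate.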